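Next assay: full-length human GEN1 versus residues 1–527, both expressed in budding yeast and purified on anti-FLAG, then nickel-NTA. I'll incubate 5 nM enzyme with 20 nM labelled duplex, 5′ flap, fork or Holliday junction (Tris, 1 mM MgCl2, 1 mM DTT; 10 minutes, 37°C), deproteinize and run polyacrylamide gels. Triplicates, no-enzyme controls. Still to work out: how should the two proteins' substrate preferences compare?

Residues 1–527 retain the nuclease core and the adjoining chromodomain that helps grip DNA, so both proteins have the machinery for recognizing branched structures. The missing tail is largely disordered and is more likely to tune affinity than to change which structures are cut.

Yeast could phosphorylate that tail, and phosphorylation does inhibit the yeast counterpart, Yen1. Human GEN1, however, is restrained mainly by nuclear exclusion. To change your comparison, phosphates would have to nearly silence the full-length protein or affect one branched substrate much more than another. Neither is likely, so I wouldn't add a phosphatase step.

With only fourfold substrate excess, the best substrates may approach completion in ten minutes. That could hide rate differences of severalfold, but it won't obscure which structures are accepted. Add earlier time points if you want a quantitative ranking.

Expect essentially the same preferences from both proteins. They should cleave the Holliday junction and 5′ flap efficiently, also cut the replication fork, probably somewhat less well, and leave the duplex intact. The junction should yield nicked duplexes through symmetrical incisions, and the flap should be removed near its branch point. Absolute activity may differ modestly between the preparations.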